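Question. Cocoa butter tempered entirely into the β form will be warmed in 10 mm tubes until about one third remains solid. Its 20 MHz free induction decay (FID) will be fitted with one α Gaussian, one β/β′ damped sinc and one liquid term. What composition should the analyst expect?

Model answer. The number of components is decided beforehand. When such a decision is wrong, the remaining parameters distort to compensate. Thus, fitting a preset number of attracting points to people's remembered dot positions can misplace the regions that draw their memories.

Here one sinc probably cannot cover the crystals' signal, and the Gaussian takes the remainder. Expect up to about a quarter of the signal to be called α, which may falsely appear to be the dominant polymorph.

For much better agreement with diffraction, follow 100 µs of FID with CPMG echoes and fit non-negative, range-restricted distributions. Confine α to 11–13 µs, supplement a family of β/β′ sincs with 17–45 µs exponentials, and include semisolid (50 µs–2 ms) and liquid classes. This should show mainly β/β′, with a few percent of spurious α.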